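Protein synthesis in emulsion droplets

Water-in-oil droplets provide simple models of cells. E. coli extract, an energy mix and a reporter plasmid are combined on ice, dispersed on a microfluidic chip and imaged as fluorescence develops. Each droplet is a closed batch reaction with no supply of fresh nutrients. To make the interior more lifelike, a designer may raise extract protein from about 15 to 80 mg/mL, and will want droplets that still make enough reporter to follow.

The filling mixture must be reformulated, chiefly by raising its nucleoside triphosphates (NTPs). As extract becomes denser, its NTP optimum moves upward. Droplets loaded with the customary amount can therefore make only a small fraction of the protein made by dilute ones, even after magnesium adjustment. Doubling or tripling NTPs often restores much of the output, although the same addition inhibits dilute extract.

Optimize in tubes before loading the chip. Prepare both extract concentrations with one, two and three times a base mixture of 1 mM ATP, 1 mM GTP, 0.67 mM CTP and 0.67 mM UTP. With creatine phosphate, twice the base and roughly 14 mM added magnesium is a sensible starting point. Go higher if output has not leveled off, then fine-tune magnesium, which nucleotides bind. Compare GFP bands from unboiled samples with purified standards on one SDS gel, since the extract itself glows.

These amounts come from bulk reactions and may shift on encapsulation. Check the best level and its neighbors in droplets against matching DNA-free controls, and titrate afresh for any new energy source.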